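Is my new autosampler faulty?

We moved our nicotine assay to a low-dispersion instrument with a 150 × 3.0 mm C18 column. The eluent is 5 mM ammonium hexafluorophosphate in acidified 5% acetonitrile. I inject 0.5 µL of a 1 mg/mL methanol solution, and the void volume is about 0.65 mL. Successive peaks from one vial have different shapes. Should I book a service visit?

Try the chemistry first. When a scarce chaotropic counterion provides retention, methanol can make peaks erratic even below 0.1% of the void volume. Scaled by cross-sectional area, your injection equals about 1.2 µL on a 4.6 mm column, which is enough to cause trouble.

Use 20 mM hexafluorophosphate and, ideally, dissolve the sample in eluent. Otherwise, scale down the wider column's 0.5 µL fallback: 0.5 × (3.0/4.6)² is about 0.2 µL. That volume is an extrapolation, so confirm that about six replicate peaks match in shape.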